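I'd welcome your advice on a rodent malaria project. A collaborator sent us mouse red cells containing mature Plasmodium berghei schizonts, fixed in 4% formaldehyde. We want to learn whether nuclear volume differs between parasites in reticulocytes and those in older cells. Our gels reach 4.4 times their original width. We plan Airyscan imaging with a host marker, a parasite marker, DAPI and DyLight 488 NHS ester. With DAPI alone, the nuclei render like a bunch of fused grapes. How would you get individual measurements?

I would use your ester to mark the dividing lines. In P. falciparum, applying it in 3% BSA/PBS brings out the membranes of the host cell, parasite and nucleus. Omitting BSA to protect the dye's reactivity brings out protein-dense organelles instead. The evidence is slim even there, so P. berghei needs a pilot.

1. Block one gel in 3% BSA for 30 minutes, add primaries, wash and halve it.
2. Prepare 10 µg/mL ester with DAPI and secondaries, in 3% BSA/PBS for one half and PBS for the other. What matters is BSA in this mixture, regardless of blocking.
3. Shake both gently for 2.5 hours at room temperature, away from light.
4. Wash three times for 10 minutes in PBS-Tween, expand in water and collect planes at 0.2–0.3 µm intervals.
5. If BSA gives every nucleus a distinct rim, subtract that channel from DAPI and fit surfaces using an automatic threshold.

Proceed only if inspection shows single nuclei with undamaged interiors. Divide the resulting DNA volumes by 4.4 cubed, roughly 85.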